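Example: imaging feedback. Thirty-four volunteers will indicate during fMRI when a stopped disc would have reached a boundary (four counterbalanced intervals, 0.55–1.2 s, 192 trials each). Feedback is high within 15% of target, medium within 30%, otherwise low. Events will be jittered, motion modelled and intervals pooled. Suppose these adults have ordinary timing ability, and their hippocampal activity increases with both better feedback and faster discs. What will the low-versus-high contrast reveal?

Pooling would mislead if low- and high-feedback trials contained very different mixtures of disc speeds, since speed also drives hippocampal activity. Timing errors do grow with duration, so fixed scoring windows would concentrate poor feedback on long intervals. These windows, however, are proportional: high feedback allows about 83 ms of error at 0.55 s and 180 ms at 1.2 s. Ordinary timing variability also scales roughly with duration, so each interval should earn broadly similar proportions of each feedback level.

The scaling is imperfect. Motor noise weighs more heavily on the shortest interval, and responses drift towards the mean, penalizing both extremes. Errors at opposite ends partly offset each other in average speed, while any excess of fast discs among low-feedback trials would somewhat shrink the contrast. Reversing it would require a substantial imbalance together with a speed effect much larger than the feedback effect, and nothing given suggests that combination.

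The low-minus-high contrast should therefore be negative in the hippocampus, with less activity after low feedback than after high. It will mainly reflect the feedback-related difference, with disc speed contributing little.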